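A rule written with the clearest examples in mind tends to reject real cases that look different. Because rejects are seldom examined, the loss can go unnoticed.

Consider how biochemists establish that proteins belong together. They fish out one, see whether another comes along, and then reverse the experiment. Yet true partners often fail the reverse test, perhaps because the molecular handle used for fishing is hidden. Insisting on both results shrinks the membership list.

Antibody researchers, meanwhile, commonly count an HIV strain as sensitive only when infection is cut by half. Some antibodies act on many strains but level off short of that mark, however much is added. The convention makes their reach look much narrower than it is.

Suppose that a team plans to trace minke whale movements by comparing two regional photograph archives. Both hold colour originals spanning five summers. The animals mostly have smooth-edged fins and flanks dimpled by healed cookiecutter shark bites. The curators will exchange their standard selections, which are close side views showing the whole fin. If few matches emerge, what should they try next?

Here too, a convention decides what gets considered. The side view is the required test, and an angled picture of a dimple is the one-way partner or partial inhibition, informative but inadmissible. Excluding it could make connected populations look separate.

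Experience with Rice's whales adds something that neither laboratory example could predict. Healed bites can actually be easier to see obliquely, probably because shading picks out their depth. That evidence is qualitative, and minkes may differ.

The curators should return to the originals and retrieve everything with readable marks, however angled or distant. They should grade those pictures on focus and contrast, leaving angle and fin visibility to a separate score. Rematching a subset, with two examiners agreeing on several marks per animal, should reveal whether the side-view rule was hiding travellers.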